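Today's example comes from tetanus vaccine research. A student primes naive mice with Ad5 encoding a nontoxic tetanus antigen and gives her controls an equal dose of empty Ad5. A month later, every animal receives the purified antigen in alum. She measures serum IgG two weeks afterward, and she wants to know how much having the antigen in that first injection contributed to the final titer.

Notice that the booster is purified protein, which needs no adenovirus to deliver it. Had she boosted with Ad5, we would worry, because immunity raised by empty vector usually blunts antibody and CD8 responses to that vector's later cargo, flattering the prime. She would then need buffer-first controls, and, since findings vary among labs, her own check of the vector's effect on each readout. But anti-Ad5 immunity has nothing to block in this booster. Her controls fit her question, so she subtracts their mean log titer from the primed group's and reports a confidence interval.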